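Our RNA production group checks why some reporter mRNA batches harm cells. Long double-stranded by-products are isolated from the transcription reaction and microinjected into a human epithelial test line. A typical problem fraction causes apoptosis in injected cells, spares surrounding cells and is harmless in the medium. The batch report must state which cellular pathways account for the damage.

The usual first move is to delete cytosolic sensors and blame whichever deletion protects. That can overlook endosomal TRIF signalling, which turns deadly when PKR arrests translation and the caspase 8 inhibitor cFLIP disappears.

1. Inject parental, PKR-null, TRIF-null and double-null cells, scoring throughout hours 3–24. A single late reading can conceal partial rescue.
2. Pretreat separate dishes for six hours with 20 µM chloroquine or 20 mM ammonium chloride. This probes the injected cells' endosomes, which bystanders cannot report on. Verify G3BP1/TIAR granules to exclude lost PKR activation.
3. Give PKR-null cells expressing gyrase B–PKR 10 nM coumermycin, 5 µg/ml poly I:C in the medium, or both, including a kinase-dead control. Never omit the combination, because endosomal stimulation alone can look inert.
4. Multiply the separate surviving fractions. Lower combined survival suggests synergy, which TRIF deletion should abolish.
5. Blot both cFLIP isoforms and cleaved caspase 8, and delete TLR3. The mechanism rests on HeLa evidence, with the receptor inferred, so it needs confirming in our line.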